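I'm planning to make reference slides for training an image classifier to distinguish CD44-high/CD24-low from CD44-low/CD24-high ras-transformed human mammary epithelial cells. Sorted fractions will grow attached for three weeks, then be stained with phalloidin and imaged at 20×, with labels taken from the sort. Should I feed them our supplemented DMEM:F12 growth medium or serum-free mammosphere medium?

Your labels must stay true through weeks of division, so you need a condition that maintains identity. One known for enrichment may not, since selective death can raise a cell type's share without stabilising it.

Mammosphere medium enriches largely that way in suspension. With attached cultures, it can lose the non-stem fraction and let stem-like cells produce epithelial CD44-low/CD24-high cells within a fortnight. Your classifier would learn to call epithelial islands stem-like.

Choose the DMEM:F12 (1:1), making sure it contains 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both phenotypes can survive about a month in it. We don't know why, and results vary from lab to lab, so verify CD44 and CD24 weekly and on fixation day before accepting any labels.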